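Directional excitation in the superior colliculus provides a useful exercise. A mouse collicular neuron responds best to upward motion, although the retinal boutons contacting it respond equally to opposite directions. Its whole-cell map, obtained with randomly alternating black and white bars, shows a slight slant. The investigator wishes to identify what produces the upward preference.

A slant reveals timing differences but may be only part of the explanation. Spatial differences among boutons can be almost equally effective and disappear into the whole-cell average. The primary experiment is therefore to image boutons individually under bar noise at several orientations. From each onset-averaged map, obtain kinetics, center width, elongation and surround, and plot these along the upward axis. Look for fields that widen, rotate from horizontal to vertical, or change their surrounds. Such predictions derive from models; test them by summing fitted boutons, checking against reserved motion trials, and equalizing each property in turn.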